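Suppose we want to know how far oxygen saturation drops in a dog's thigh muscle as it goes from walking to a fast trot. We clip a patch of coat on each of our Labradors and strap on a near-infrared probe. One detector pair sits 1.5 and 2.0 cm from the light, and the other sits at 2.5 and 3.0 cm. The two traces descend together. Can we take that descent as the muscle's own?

We cannot yet. Using the slope of log amplitude against distance largely cancels skin pigment, but a few millimetres of fat can blunt both traces alike. Measure fat under the probe in every dog, however lean. For each pair, fit drop = a + b × thickness, with a confidence interval for b. A negative slope suggests dilution, while a flat one in a few dogs settles nothing. Compare total hemoglobin too: a positive 100 × (long − short)/short suggests layering. The evidence is limited and comes from humans, so dogs need their own check.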